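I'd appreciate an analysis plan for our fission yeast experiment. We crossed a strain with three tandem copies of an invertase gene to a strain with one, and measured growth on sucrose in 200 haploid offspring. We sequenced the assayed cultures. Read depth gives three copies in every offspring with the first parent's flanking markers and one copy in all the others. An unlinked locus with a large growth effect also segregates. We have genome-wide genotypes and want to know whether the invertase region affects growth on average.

An ordinary linkage scan will answer this. Markers become poor stand-ins for dosage when an array changes size, leaving offspring with the same flanks but different counts. Your assayed cultures all match the parental count for their haplotype. The offspring classes differ by two copies, just as the parents do, so the marker retains the full contrast and you can proceed normally.

1. Clean the genotypes by removing unreliable markers and duplicate offspring. Average replicate growth measurements for each offspring, accounting for plate or batch differences.

2. Tabulate the invertase haplotype against the allele at the large-effect locus. With independent segregation and similar survival, expect about fifty offspring in each of the four groups.

3. Scan the genome, then scan again with the known locus as a covariate, fitting growth = a + b × marker + c × major-locus allele. The covariate removes variation that would otherwise obscure a smaller effect.

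4. Set a 5% genome-wide threshold from 1,000 permutations. For the adjusted scan, shuffle growth values within the major-locus groups.

5. Report b and its confidence interval at the invertase marker, whether or not it passes the threshold. With the marker coded 0 or 1, this is the average difference between inheriting the three-copy region and the one-copy region. Plot the four group means too, so readers can see whether that average describes both backgrounds.

6. Compare the interval with the smallest growth difference you consider meaningful, chosen beforehand. A narrow interval around zero supports little average effect, whereas a wide one leaves the question open. Standard power calculations apply to these data.

A peak would implicate the whole region, including variants linked to the array. If you later want to attribute it to the copies themselves, compare otherwise identical strains with one and three copies. For the question you have asked, the scan is sufficient.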